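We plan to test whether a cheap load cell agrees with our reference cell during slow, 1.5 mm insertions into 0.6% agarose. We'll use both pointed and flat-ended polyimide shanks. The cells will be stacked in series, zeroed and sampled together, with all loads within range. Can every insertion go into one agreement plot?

Pooling different tips can mix different ways of breaking a material. Sharp, thin shanks tend to cut straight cracks at steady force, while blunt ones can form cones and compress the gel, giving far steeper slopes. Friction can add a rise too, and findings vary between labs, so anyone explaining a slope should check crack images and withdrawal force.

To mislead you, though, those effects would have to act differently on the things being compared. Your cells are in series, so both bear the same force, whatever produces it.

Go ahead and pool. Plot the difference between the cells against their mean, and count each insertion as one replicate.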